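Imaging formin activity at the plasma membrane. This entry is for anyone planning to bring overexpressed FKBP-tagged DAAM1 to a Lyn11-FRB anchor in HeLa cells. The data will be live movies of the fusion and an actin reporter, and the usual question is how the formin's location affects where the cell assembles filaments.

1. Add 500 nM latrunculin A and 1 µM rapamycin together. With actin intact, rapamycin barely recruits DAAM1 within an hour, which can pass for inactivity.
2. Watch for membrane DAAM1 and small actin foci, typically at 15–20 minutes. Image often, because the foci last only about five minutes.
3. Exchange into latrunculin-free medium containing 1 µM rapamycin, and record immediately to catch regrowth.
4. Treat a parallel dish identically but omit rapamycin, since actin recovers anyway. Credit recruitment with the membrane gain and central loss relative to that dish.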